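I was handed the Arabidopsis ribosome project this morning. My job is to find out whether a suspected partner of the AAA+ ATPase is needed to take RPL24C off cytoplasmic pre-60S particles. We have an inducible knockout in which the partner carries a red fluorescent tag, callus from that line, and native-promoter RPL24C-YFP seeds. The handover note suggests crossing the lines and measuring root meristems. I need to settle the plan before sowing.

RPL24C-YFP is already about as bright in the cytosol as in the nucleolus in these meristems. Blocking release makes its cytosolic signal fall, for reasons still unknown, so waiting for the rise seen in yeast and human cells could make me wrongly dismiss the partner. Brightness alone cannot tell me how much protein is on particles.

I need something that starts nearly absent from the cytosol and gets stranded there when RPL24C stays bound. I will cross in YFP-NOG1-1, check that it is nucleolar before induction, and test shuttling with 10 µg/mL leptomycin B.

On day three, I will find knockout cells by their loss of red signal and image them at the same settings as controls. My readout will be a gain in mean cytosolic YFP minus background. There is no established cutoff, so variation among my control roots must supply one.

A gain could still reflect another maturation defect, and I am borrowing the release order from yeast. I will therefore harvest callus six days after induction, collect cytosolic 60S fractions from sucrose gradients, and normalize the mass spectrometry to total signal. I will call it a release block if RPL24C, NOG1-1 and BUD20 are all enriched over controls.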